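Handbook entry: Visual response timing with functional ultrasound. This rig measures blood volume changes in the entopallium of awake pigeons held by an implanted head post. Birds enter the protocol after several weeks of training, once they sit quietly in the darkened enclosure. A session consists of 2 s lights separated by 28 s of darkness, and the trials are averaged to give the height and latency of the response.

1. Give about 0.2 ml of water during every light, with no response required. Trained pigeons doze when they only have to watch, which should shrink the average, and rejecting sleepy trials may leave too few.
2. Make that sip worth waiting for by removing water the previous night, under your approved protocol. Return it after imaging.
3. Clamp the post rigidly, leaving the lower jaw free, because drinking then barely moves the skull. Verify this in your ultrasound frames.
4. Set a cup at the beak tip and confirm that the bird uses it. Pump water in, then out after 1 s, so that drinking stays tied to the light.
5. Log swallowing movements with a piezoelectric jaw sensor. A flat trace calls for checking whether the bird is asleep or sated.
6. Measure within the entopallium, since jaw movement activates the nucleus basalis and reward engages many other areas.
7. Report the result as light plus water, because regression cannot split coincident events. The benefit of water rests on experience, so check it with light-only and water-only probes while filming the eyes.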